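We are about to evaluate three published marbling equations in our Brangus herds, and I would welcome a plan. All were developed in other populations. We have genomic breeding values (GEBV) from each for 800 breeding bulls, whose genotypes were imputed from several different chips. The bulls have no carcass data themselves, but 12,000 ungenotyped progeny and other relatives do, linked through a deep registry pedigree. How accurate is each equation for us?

A quick analysis that treats each GEBV as perfectly heritable could understate all three accuracies and misorder them. Imputation and registry errors add variation that the pedigree cannot explain, and each equation leans differently on badly imputed markers. At a GEBV heritability near 0.6, a zero residual should cost roughly a fifth of the correlation. That comes from theory, and a constrained refit will show whether it holds for you.

For each equation, fit mean + animal + residual to the GEBV, and audit parentage, samples and imputation if heritability falls well below one.

Then add marbling, with its fixed, animal and residual effects, in bivariate pedigree REML, excluding any training animals. Estimate the full genetic covariance matrix and both residual variances, starting the GEBV residual at 5% or more of its variance. Leave out the residual covariance, as no animal has both observations. Add it if you later genotype graded steers.

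The genetic correlation is your accuracy. Tabulate it with GEBV heritability and their standard errors, since small differences between equations may be chance.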